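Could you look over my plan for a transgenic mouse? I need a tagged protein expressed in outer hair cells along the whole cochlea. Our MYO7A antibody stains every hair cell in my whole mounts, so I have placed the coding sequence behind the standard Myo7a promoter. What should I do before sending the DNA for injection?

Replace the promoter. It reproduces only the canonical isoform's pattern, which is strong in inner hair cells, weak in apical outer hair cells and essentially absent from basal ones. Your antibody also detects other isoforms, and basal outer hair cells apparently use a different transcription start. Screening extra founders is unlikely to help.

One option is CAG, a loxP-flanked stop, your coding sequence and polyA, activated by Atoh1-Cre. Confirm coverage at your experimental age by scoring outer hair cells separately in the apical, middle and basal turns.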